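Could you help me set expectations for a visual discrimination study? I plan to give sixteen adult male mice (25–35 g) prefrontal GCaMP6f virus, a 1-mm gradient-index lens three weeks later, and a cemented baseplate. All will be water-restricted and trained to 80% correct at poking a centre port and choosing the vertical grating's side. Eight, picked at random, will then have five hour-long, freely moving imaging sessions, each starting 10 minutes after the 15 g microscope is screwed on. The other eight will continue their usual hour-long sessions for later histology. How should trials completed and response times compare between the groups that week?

Let's imagine the week has gone badly: the imaging mice barely work, although all sixteen had the same surgery, reached 80% correct and were assigned at random. Walking backwards, we look for something none of those checks tested, and we arrive at screwing on the microscope. Every mouse qualified without it.

So we put two numbers on the board: a 15 g microscope and a 25–35 g mouse. That is 43–60% of body weight, and somewhat more if water restriction lowers those weights. Mouse miniscopes usually weigh roughly 2–4 g, and even they can slow an animal a little. We are asking the neck to support several times that, with the load sitting above the skull, while the mouse lifts its nose into a port, looks at a grating and turns. For this to be harmless, something would have to carry most of the weight, and the plan includes no support. We should expect drooping heads, rapid fatigue and a real risk of injury or a detached baseplate.

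Could we instead blame handling and the short, ten-minute settling period? That might cost us some early trials, but the effect should fade with familiarity and is small beside the load. Waiting longer with the microscope attached would only tire the mice further.

As written, then, we expect the imaging group to complete far fewer trials, possibly almost none, with much longer response times on those they finish, while the other eight stay near baseline. They would also earn less water, and the difference would tell us nothing about prefrontal function. We should not run this version. Let's weigh the microscope in case 15 g is a slip for 1.5 g. If it is correct, we need one of roughly 3 g or less, with a supported cable and several days of dummy-scope training, after which we would expect broadly similar performance in both groups.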